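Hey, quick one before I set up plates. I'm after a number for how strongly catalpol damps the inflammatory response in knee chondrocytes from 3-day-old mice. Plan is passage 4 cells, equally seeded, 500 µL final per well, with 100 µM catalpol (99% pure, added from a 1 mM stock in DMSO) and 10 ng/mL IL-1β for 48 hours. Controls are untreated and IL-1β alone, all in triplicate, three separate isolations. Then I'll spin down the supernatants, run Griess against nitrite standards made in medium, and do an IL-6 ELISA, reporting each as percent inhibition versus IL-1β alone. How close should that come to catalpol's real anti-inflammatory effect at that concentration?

Your percent inhibition assumes that catalpol is the only difference between the treated wells and those with IL-1β alone, so it's worth working through the addition. Getting 100 µM from a 1 mM stock takes 50 µL in each 500 µL well. That puts the catalpol wells in 10% DMSO for 48 hours, while neither control gets any.

That is about 1.4 M solvent, roughly a hundred times the usual 0.1%. Over two days it is likely to kill or badly impair many of your chondrocytes, and DMSO can suppress inflammatory signalling at considerably lower concentrations. Fewer working cells will release less nitrite and less IL-6, so both assays will agree, across all three isolations, even if catalpol does nothing. Standards made in medium correct for assay background but cannot correct for lost cells. Adding a 10% DMSO control would reveal the damage, but would probably leave too little response against which to measure catalpol.

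As written, I'd expect strong, possibly near-complete apparent inhibition that mostly reflects the solvent, with no way to recover the real effect from it. Catalpol is water-soluble, so make the stock in medium or PBS, sterile-filter it, and add the same volume of vehicle to the controls. Alternatively, use a 100 mM DMSO stock diluted 1:1000 through a master mix, with 0.1% DMSO in every group. Then calculate inhibition against IL-1β plus vehicle after subtracting the unstimulated baseline, and check viability at 48 hours.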